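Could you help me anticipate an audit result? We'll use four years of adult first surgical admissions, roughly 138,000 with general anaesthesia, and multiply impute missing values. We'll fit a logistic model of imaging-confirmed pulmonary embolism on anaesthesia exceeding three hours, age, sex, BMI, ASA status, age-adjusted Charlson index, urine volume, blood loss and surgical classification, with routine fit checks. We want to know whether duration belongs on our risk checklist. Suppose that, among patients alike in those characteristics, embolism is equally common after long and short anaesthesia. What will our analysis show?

You should expect an adjusted odds ratio close to 1 for anaesthesia exceeding three hours, with a confidence interval that will very probably include 1. The crude comparison may well show more embolism after long anaesthesia, since those patients tend to be sicker and to have bigger operations, but that excess should fade on adjustment.

Could the regression correct so incompletely for those differences that duration still looks harmful? Under your supposition, risk is already equal among patients alike in the recorded characteristics, and all of those are in your model. A spurious effect would therefore require the model to represent them badly, for instance by missing a strong curve in the relation with blood loss that duration then stands in for. Gross misfit of that kind is what your routine checks are for. Modest imperfections should leave little bias compared with the sampling error, especially as ASA status, comorbidity, surgical classification and blood loss give overlapping information on illness and operative scale.

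Precision will depend on the number of emboli. As a rough illustration, an incidence of 0.3 per cent would give about 400 events, which is ample for this model. If a quarter to a half of the anaesthetics are long, an estimate of 1.0 would have a 95 per cent interval of approximately 0.8 to 1.3, perhaps slightly wider after imputation. That would exclude a large independent effect, although there remains the usual chance of about one in twenty of a nominally significant result.

So the straightforward expectation holds, and your audit should show no independent association between long anaesthesia and pulmonary embolism. Report the crude and adjusted odds ratios with their intervals. On that result, the three-hour threshold would not earn a place on a checklist that already covers the other factors.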